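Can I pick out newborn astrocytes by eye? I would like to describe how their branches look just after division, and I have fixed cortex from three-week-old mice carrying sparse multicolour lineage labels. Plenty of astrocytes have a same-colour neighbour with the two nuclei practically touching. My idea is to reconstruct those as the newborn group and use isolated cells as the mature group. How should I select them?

Select them with an EdU pulse given 24 hours before fixation, using first-week pups and age-matched comparison cells. At three weeks, your "newborn" group would mostly contain older sisters. Around 20% of labelled cortical astrocytes occupy such doublets at days 4, 7 and 21 alike, even though hardly any are dividing by day 21. Later sisters move apart less, and some seem to stay together, though that is inferred from fixed tissue. Stain spare sections for Ki67 to check how little cycling remains, and call your existing groups "paired" and "isolated".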